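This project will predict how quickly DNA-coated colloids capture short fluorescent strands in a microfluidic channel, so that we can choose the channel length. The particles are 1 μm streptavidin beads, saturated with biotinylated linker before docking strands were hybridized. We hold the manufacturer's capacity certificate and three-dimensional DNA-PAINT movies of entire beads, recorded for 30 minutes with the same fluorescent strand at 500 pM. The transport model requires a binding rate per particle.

We will take site numbers from the movies. Certified capacity could inflate the rate about a thousandfold, because such beads may expose only hundreds of sites, although this is documented for just one product.

For each bead, we will link consecutive localizations into binding events. We will simulate event totals across candidate site numbers N, using the imager's off-rate and the origami on-rate, and invert that curve to correct for unvisited and revisited sites. The transport model will receive the distribution of N × k_on × c, where c is local strand concentration, with k_on unchanged.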